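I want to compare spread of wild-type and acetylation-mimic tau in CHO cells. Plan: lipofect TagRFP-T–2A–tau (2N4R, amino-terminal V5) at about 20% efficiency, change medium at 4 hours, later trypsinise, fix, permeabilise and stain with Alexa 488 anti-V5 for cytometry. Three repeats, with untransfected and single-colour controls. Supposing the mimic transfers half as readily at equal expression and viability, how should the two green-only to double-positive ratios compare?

The mimic's ratio should be about half the wild-type ratio. The 2A sequence yields separate proteins, so transfected cells are red and green, while cells that only received tau are green alone. Dividing by double-positives adjusts for the number of donors, and at 20% transfection most cells remain available as recipients.

Could V5 change how tau leaves or enters cells? It is only 14 residues on a 441-residue protein, and it sits at the flexible amino terminus, far from the repeat region that drives heparan sulfate binding and uptake. Both constructs carry it in the same place, so any general effect on transfer cancels. To distort the comparison, it would have to affect the mimic differently from wild type, and nothing here suggests that.

I therefore expect a mimic to wild-type value near 0.5, provided transfer is clearly above background. I will set compensation and identical gates from the controls, subtract the green-only background of stained untransfected cells, and compare the ratios within each repeat.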